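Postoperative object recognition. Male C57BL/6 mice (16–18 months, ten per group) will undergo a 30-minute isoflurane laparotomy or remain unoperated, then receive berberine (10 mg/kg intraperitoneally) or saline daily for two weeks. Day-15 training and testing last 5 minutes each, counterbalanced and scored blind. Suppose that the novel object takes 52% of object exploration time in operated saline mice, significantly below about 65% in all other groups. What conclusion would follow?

Your final number depends on a mouse sampling the objects during training, retaining that information, and then expressing it as a preference, so it is worth asking where surgery could intervene other than in memory.

At training, a sore or anxious mouse might explore too little to learn the objects. At testing, it might move less or avoid novelty. In the calculation, total exploration drops out, so general slowing alone would make the percentage noisier without pulling 65% down to 52%. To erase the preference, the mice would have to barely sample the objects or specifically avoid the new one. That is a reasonable worry in the first few days after laparotomy, but by day 15 the isoflurane is long gone, and wound pain and mobility have usually recovered, even at this age. Your scoring will already provide total exploration times, which you can report to show comparable sampling.

Berberine could also alter activity or novelty seeking by itself, but unoperated mice score about 65% with or without it, which argues against a general shift in preference. Saline injections match the handling.

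The conclusion would be that laparotomy under isoflurane impairs object recognition memory in aged male mice at day 15, leaving performance near the 50% chance level, and that two weeks of berberine prevents or reverses this deficit without evidently improving unoperated mice. The surgery-by-treatment interaction is the direct test of that claim. The deficit belongs to surgery and anaesthesia together, and the result would not identify berberine's mechanism.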